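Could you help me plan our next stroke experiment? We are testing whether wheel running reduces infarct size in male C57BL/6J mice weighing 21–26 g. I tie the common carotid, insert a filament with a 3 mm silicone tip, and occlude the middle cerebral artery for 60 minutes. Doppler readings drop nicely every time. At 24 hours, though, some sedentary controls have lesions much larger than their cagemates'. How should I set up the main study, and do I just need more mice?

Tying the common carotid deepens ischemia, but it can also cause a second infarct. Something like half of these mice have no basilar feed to the posterior cerebral artery, so your tie threatens their hippocampus and thalamus and can double the lesion. More mice would not remove that injury, and your Doppler probe cannot detect it.

First, look for damage to those structures in your existing sections. Then make three changes together:

1. Enter through an external carotid stump, controlling bleeding with suture tension. Keep the common and internal carotids open throughout.
2. Tie off the pterygopalatine artery during occlusion, or collateral flow will leave ischemia incomplete.
3. Switch to a 0.23 mm filament with a 1.5 mm coating, as your longer tip may block the posterior artery's origin.

Aim for a flow reduction above 80%. After the hour, withdraw the filament, close the stump and release the tie.

This rests on limited evidence, and other groups' experience is mixed. Run a pilot, check the posterior slices again, and calculate animal numbers from your own variability.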